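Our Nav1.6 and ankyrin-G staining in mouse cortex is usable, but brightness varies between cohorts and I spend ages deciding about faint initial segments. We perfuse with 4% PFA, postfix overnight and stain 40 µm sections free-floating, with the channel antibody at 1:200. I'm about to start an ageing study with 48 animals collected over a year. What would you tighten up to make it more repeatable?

I'd shorten the fixation first. Nav1.6 is very fixation sensitive, and overnight postfixing probably explains much of your faint, variable signal. Before starting, compare your protocol with 4% PFA and a one-hour postfix, and with 1 to 2% PFA for both steps. Also try perfusing and postfixing overnight with 3% glyoxal, 0.75% acetic acid and 20% ethanol, pH 5.0. This may mask the channel less, but check that it suits both antibodies in cortex. Include an old mouse. Lighter fixation usually gives brighter segments but softer sections. If you must keep the overnight PFA postfix, try pepsin at 0.2 mg/ml in 0.2 M HCl for 5 to 10 minutes at 37°C.

Then standardise fresh fixative, perfusion volume, flow rate and postfix time. Titrate the antibody around 1:200, try another if segments stay faint, and reserve enough of one lot for the study.

Store sections in cryoprotectant at minus 20°C and stain in batches balanced for age, each including sections from a reference brain. If possible, collect young and old animals together so storage time doesn't track age.

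Image at fixed settings and depth below the section surface. Trace segments on ankyrin-G, blind to age, then measure background-subtracted Nav1.6 intensity within them. This removes most decisions about faint segments. If you need positive counts, set the threshold beforehand, and keep the animal as your statistical unit.

Lipofuscin increases with age, so put Nav1.6 in far red and include a no-primary control at each age.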